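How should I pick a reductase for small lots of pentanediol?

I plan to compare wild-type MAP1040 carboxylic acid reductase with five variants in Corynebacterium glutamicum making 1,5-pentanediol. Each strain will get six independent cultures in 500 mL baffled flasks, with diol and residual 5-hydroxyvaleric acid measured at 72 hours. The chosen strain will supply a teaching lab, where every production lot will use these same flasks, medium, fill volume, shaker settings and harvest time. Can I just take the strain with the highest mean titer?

A flask titer tells you how a strain performs in a flask, and the ranking can change in a fermenter. In your pathway, the M296E variant has about a tenth of wild-type catalytic efficiency and looks unremarkable on the shaker, yet it makes around 50% more diol in batch fermentation, most likely because less toxic aldehyde accumulates. Anyone using flasks to choose a fermenter strain should therefore compare lower activity with wild type in the fermenter before dropping slow enzymes.

Your production lots, however, will be grown exactly as your screening cultures are. Any benefit or cost of a slow enzyme under those conditions is already included in the titer you measure. You can rank in the usual way.

1. Start each of the six cultures from its own colony, and inoculate all strains at the same density.
2. Spread the replicates over two or three days, with every strain represented each day. Randomize shaker positions so that no strain always gets the same corner.
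3. Harvest at 72 hours and measure the diol against standards prepared in your medium.
4. Calculate each strain's mean and standard error, which is the standard deviation divided by the square root of six. Compare strains by analysis of variance with day as a block, and use Tukey's test for pairwise differences.
5. Regrow the best two alongside wild type from fresh colonies, since the top score in a screen tends to include some luck. If they cannot be separated, take the more consistent one.

Keep the residual acid figures for planning purification, but do not subtract points for them when your goal is the amount of diol. You have no need for enzyme kinetics or fermenter time to make this choice. Give the teaching lab the strain with the highest confirmed mean flask titer.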